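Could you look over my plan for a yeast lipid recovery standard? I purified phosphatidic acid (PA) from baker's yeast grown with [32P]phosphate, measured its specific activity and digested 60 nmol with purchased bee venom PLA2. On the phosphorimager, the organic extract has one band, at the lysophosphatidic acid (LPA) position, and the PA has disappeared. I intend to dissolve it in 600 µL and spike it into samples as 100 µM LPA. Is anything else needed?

Writing 100 µM on that vial could overstate both concentration and purity. Bee venom PLA2 preparations can convert some LPA to monoglyceride, apparently through a contaminating phosphatase. The label washes into the water, leaving a lipid your imager cannot see.

Set the concentration from the product itself. Divide the counts in an aliquot's LPA band by the decay-corrected specific activity of your PA. This works because the surviving LPA keeps its specific activity.

The side reaction is known only qualitatively, from a PA analogue, so check your lot with a time course and an enzyme-free control. Count the input and both phases, using butanol to remove residual LPA from the aqueous phosphate. The fraction dephosphorylated is the digest's phosphate counts minus the control's, divided by input counts.

Also run the extract beside monoglyceride, diglyceride and fatty acid standards in hexane/diethyl ether/acetic acid, about 60:40:1, and stain with primuline. If monoglyceride appears, purify your standard by preparative TLC, restain and requantify it, and use less enzyme or time in future.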